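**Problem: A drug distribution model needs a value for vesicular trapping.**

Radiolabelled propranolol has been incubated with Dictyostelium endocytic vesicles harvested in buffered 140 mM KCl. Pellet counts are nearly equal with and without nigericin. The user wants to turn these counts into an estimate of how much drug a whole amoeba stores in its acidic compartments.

Entering near-zero trapping could badly understate storage. Weak-base accumulation requires acidic vesicles, and isolation above roughly 25 mM monovalent ions can leave them neutralized and aggregated, sometimes beyond rescue by ATP.

Before modelling, remake the fraction quickly in cold 210 mM sucrose and 20 mM HEPES/Tris, pH 7.3, with only 18 mM combined sodium and potassium. Maintain that sucrose level through the repeated uptake assay. Findings on salt disagree across laboratories, so verify the benefit by measuring FITC-dextran pH in both media. Model uptake only from demonstrably acidic vesicles.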